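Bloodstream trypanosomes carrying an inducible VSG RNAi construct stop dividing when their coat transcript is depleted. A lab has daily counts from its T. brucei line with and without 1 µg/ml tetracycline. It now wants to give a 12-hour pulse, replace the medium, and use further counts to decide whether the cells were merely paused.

Regrowth requires RNAi to switch off. If washing leaves a fraction f of dose C, then fC remains. With C hundreds of times above need, that residue could keep silencing and mimic permanent arrest. Therefore minimise C while preserving full arrest. Working at that boundary demands consistency, which favours doxycycline: about 300 pg/ml can arrest fully yet allow recovery, whereas tetracycline needs around 2 ng/ml and reportedly fluctuates more. Support comes from only one line, so titrate doxycycline from 0.03 to 3 ng/ml and take the lowest dose that repeatedly matches full induction.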